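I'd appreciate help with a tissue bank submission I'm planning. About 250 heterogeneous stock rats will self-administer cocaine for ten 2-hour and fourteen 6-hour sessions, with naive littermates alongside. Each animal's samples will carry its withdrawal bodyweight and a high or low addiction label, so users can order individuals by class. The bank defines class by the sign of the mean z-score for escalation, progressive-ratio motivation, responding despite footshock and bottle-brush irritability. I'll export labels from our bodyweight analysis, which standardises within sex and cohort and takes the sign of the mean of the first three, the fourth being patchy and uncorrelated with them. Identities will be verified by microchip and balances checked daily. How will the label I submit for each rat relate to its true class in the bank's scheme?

The microchips will tie each label to the right rat, but your label uses three measures and the bank's uses four. Dropping irritability may be reasonable for your bodyweight analysis. For individual classification, though, its being uncorrelated means it adds an independent push to every score, changing the class whenever it opposes and outweighs the sum of the other three.

We can roughly size that. If your three measures correlate with each other at about 0.5, their sum has a standard deviation near 2.4, against 1 for irritability. The two indices then correlate at about 0.93, yet with approximately normal scores their signs disagree in about 12% of rats. The figure is about 17% if your three measures are independent, and still 10% if they agree perfectly. That might only modestly alter a group average, but someone ordering an individual gets either the right class or the wrong one.

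Your standardisation within sex and cohort could add further disagreement if the bank pools animals instead. Its definition as you give it doesn't settle this, so confirm the reference population.

Expect your label to match the bank's class for most rats but to be the opposite for roughly one in eight, or about 25 to 40 of the 250, even with matching standardisation. Errors will run in both directions and cluster near the cutoff, while extreme animals will rarely switch. Recompute the four-measure index wherever irritability was recorded, and collect it for every rat if you still can. Where it is missing, submit the bank class as undetermined, with the continuous three-measure score in a separate, clearly named field. Label the naive littermates as naive.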